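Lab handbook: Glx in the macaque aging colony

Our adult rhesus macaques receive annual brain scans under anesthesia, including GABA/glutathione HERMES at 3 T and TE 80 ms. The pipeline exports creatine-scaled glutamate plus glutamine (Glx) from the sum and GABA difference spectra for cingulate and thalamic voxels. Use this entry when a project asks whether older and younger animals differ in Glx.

In adult humans, sum Glx usually varies more between individuals, relative to its mean, than difference Glx, and it can shift with linewidth. Avoiding subtraction does not make it safer, and both spectra contain every transient. This guidance rests on Siemens scanners and Osprey fitting without ground truth, and labs disagree. It may not transfer to macaques, so complete the checks below.

1. Add short-TE PRESS in the same voxel and make it primary. In people, neither HERMES estimate reliably puts individuals in the order that PRESS does. A scaling factor cannot change that order, and tissue correction is no dependable remedy.

2. Label Glx from HERMES-only archives exploratory, especially in the thalamus. Provisionally choose the difference spectrum, with the sum as a sensitivity analysis. Never merge them, because their biases differ and can point in opposite directions.

3. With ages masked, compute each measure's coefficient of variation (CV = SD/mean) and linewidth correlation by region and scanner. The animals are identical across measures, so extra spread suggests noise. A tight distribution can still be inaccurate.

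4. Examine the frequency traces. Drift changes how much Glx is co-edited into the difference spectrum.

5. Where paired PRESS exists, calculate a consistency intraclass correlation and a Spearman correlation controlling for linewidth. Require consistency above about 0.75 before substituting, because matching averages says nothing about individual animals.

6. Regress each pair's percentage difference on its mean. A slope warns that the bias depends on Glx level.

7. Compare spectral quality between age groups, and include linewidth and scanner in the model. Otherwise, broader lines in older animals could be mistaken for altered chemistry.

8. Plan about 16 × (CV/d)² animals per group, where d is the expected percentage difference and CV is also in percent. This gives 80% power at two-sided α = 0.05. Use our own CV for that region and spectrum, since doubling it quadruples the animals needed.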